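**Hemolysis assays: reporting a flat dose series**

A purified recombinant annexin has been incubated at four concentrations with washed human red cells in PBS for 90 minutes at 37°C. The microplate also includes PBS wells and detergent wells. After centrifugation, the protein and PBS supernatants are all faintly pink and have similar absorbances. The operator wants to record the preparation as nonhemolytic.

The usual approach sets PBS as zero, which can subtract too much. Washed cells can lyse appreciably without protein around them, and the annexin may suppress that background while causing some lysis itself. These readings show only that lysis did not exceed PBS.

Repeat the plate, adding bovine serum albumin (BSA) controls in the same buffer at each annexin molarity. Use their absorbance (A) as zero:

Percent hemolysis = 100 × (A_annexin − A_BSA) / (A_detergent − A_BSA).

List PBS separately. If it reads above BSA, it is an unsuitable baseline.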